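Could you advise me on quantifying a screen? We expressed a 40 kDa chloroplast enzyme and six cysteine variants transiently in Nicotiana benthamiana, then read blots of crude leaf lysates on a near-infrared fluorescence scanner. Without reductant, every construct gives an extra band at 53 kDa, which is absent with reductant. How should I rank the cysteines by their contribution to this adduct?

Such patterns can arise because the Rubisco large subunit, plentiful at 50–55 kDa, can give more nonspecific antibody signal when unreduced. Suspect it first, since disappearance with reductant does not prove an adduct. Before ranking anything, overlay your signal on a total-protein scan and run unreduced empty-vector leaf lysate. If the band matches Rubisco and appears there equally, it is no evidence that your constructs form adducts. Evidence for this effect covers few antibodies and may not extend to your detection system, so let those checks decide.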